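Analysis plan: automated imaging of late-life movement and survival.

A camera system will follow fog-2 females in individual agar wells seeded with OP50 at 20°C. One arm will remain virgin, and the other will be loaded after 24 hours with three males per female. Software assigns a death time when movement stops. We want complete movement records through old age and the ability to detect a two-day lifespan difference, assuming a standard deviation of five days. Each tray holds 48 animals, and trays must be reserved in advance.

Capacity will be set on the expectation that only 40–45% of wells yield an age-related death. Over half of virgin females can rupture at the vulva. Brief mating nearly eliminates this, but lets reproduction continue as egg laying deteriorates, so about half of mated females can die of internal hatching. Drying on the walls is likely to be minor, and escape barriers will not prevent either main loss. An ordinary hermaphrodite allowance would leave us with about half the records needed.

1. Set the target. For 80% power at two-sided 5% significance, 16 × (5/2)² gives 100 age-related deaths per arm.
2. Divide by retention. At 0.40, each arm needs 250 animals, or six trays. A cautious 0.33 would require about 300, or seven trays.
3. Allow separately for failed matings. Provisionally assuming 30% failure, a rough figure borrowed from hermaphrodites, we will set up about 360 pairings to load 250 fertilized females.
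4. Define the events. Rupture means intestine extruding through the vulva, and internal hatching means larvae inside the mother. A person will review every death call and record its day and cause, because a motion detector would score both as ordinary deaths.
5. Run a pilot until the last animal dies. The evidence for these rates is limited, other laboratories' findings are mixed, and wells may differ from plates. The operator will revise the reservation from this pilot. Stopping it early could miss late ruptures.
6. Tabulate exclusions by cause and arm. Matching totals can conceal that each arm has lost a differently selected half.
7. Report movement and lifespan in retained animals as conditional on escaping rupture and hatching. Since censoring may also be biased, repeat the survival comparison with both events counted as deaths, and present the two results together.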